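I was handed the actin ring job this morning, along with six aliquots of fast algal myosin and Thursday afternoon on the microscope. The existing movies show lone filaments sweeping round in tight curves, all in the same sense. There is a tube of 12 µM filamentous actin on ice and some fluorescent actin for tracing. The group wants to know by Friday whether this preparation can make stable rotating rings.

I am tempted to use the stock undiluted, but crowding seems to trap filaments in streams along the filling direction, delaying and suppressing rings. I want roughly 15 filaments/µm², where collective motion is just starting. I'll dilute fivefold to 2.4 µM, add tracer, bind without ATP and wash. Dividing my tracer count by area and labelled fraction will check the density. Then I'll add ATP, film for twenty minutes and score after ten. That target comes mainly from one motor, so I'll adjust downwards for persistent streams and upwards for solitary circling.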